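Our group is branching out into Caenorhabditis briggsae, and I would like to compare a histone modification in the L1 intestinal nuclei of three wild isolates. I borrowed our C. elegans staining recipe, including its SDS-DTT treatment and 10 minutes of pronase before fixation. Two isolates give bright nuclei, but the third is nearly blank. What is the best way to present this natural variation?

Nuclear staining appears only where antibody gets past the cuticle, so a blank isolate may simply be underdigested. Outwardly normal C. elegans strains need anywhere from 7 to 30 minutes of pronase, and the odd one resists even that. Those timings are not established for C. briggsae, so pilot each isolate. Look at a droplet from every tube every few minutes, and quench each when fragments and free cells first become more numerous. Claim variation only if it persists after that. An isolate that stays intact and blank is a failed preparation.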